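Seeing few plant cells glow in both of two viral marker colours, you might conclude that very few viral genomes founded each infection. But that calculation takes the colours to contribute equally. When one is rarer, double-coloured cells are scarce anyway, and the founder count comes out too low.

Crystallographers can likewise label an enzyme's metal as zinc, because zinc is what they added, when it is really the lighter manganese. The software obliges by reporting a partly empty site. In both cases, an untested premise distorts a number that was free to move.

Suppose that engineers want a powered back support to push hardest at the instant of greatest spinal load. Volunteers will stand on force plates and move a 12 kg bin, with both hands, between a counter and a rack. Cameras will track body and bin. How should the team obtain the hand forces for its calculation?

The tempting route, working from the bin's mass and acceleration, presets a share, and any mistake will flow downstream. "All the weight is in the hands" corresponds to equal colours or zinc, and spinal load to the distorted number. Weight actually passes gradually between counter and hands, so the motor could be tuned to the wrong instant.

Mass-based forces can mislead in the first and last quarters of handling, exaggerating peaks by up to about 25% and moving them towards pickup or placement. Reports conflict, so the team should test this before tuning. It should record forces with six-axis sensors in the handles and compare peak size and timing. It should also examine the maximum pelvis residual, the fictitious force balancing the model, since whole-lift averages can hide brief errors.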